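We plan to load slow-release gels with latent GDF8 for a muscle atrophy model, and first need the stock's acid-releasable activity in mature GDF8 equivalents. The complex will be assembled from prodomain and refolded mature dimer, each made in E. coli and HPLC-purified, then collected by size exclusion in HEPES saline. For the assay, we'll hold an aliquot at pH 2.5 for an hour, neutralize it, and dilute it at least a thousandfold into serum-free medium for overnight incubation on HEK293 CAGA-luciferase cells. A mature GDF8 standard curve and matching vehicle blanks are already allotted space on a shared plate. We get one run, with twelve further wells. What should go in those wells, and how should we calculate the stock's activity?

The stock will be reconstituted from two bacterial products, and the quantity wanted is the activity that acid releases. Twelve wells must cover an uncertain potency and establish how much activity was there beforehand.

It is tempting to spend them all on activated material, since size exclusion should remove most free dimer. However, elution as a complex shows association without proving latency. A separately made prodomain may not grip the dimer as it does when they fold together, and the complex could dissociate at high dilution or be cleaved by cellular proteases overnight. Untreated stock might therefore signal substantially, so it needs the same dilution range as the treated sample.

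Other concerns seem smaller. A thousandfold dilution makes the neutralization salt negligible, and vehicle blanks are already provided. Endotoxin is unlikely to drive a Smad reporter in HEK293 cells, particularly after HPLC. The disulfide-linked dimer should tolerate the acid. Prodomain could rebind after neutralization, which mainly argues against leaving the sample concentrated.

Three tenfold steps are coarse, but should put at least one dilution on the rising part of the standard curve, while allowing duplicates.

I would run six acid-treated and six untreated wells, each set comprising three matched tenfold dilutions in duplicate. The middle dilution should put the nominal dimer content near the expected midpoint of the standard curve, with none less than a thousandfold. The untreated aliquot gets premixed acid and base and the same hold time. I would convert each blank-corrected reading within the curve's usable range to a mature GDF8 concentration, multiply by its total dilution, including acid and base volumes, and average within each treatment. Treated minus untreated is the acid-releasable activity, reported alongside both values, with an untreated signal below range treated as an upper bound. My one precaution is to dilute immediately after neutralizing. I am confident in this allocation, although one run will give only an approximate potency.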